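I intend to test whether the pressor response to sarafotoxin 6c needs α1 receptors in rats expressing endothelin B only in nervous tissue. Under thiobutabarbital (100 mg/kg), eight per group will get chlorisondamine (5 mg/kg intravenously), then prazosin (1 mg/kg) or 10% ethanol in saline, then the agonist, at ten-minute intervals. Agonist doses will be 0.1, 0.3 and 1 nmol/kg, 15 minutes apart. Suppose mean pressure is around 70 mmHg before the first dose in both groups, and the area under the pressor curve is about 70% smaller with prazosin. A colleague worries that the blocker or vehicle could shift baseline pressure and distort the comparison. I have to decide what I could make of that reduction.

The obvious reading is that most of the pressor response requires α1 receptors.

A baseline shift could undo this if prazosin left the rats much more hypotensive than controls, so that the agonist acted on a different circulation. However, chlorisondamine has already removed most of the sympathetic tone that prazosin would otherwise block, and it also blunts reflex changes in heart rate. The controls receive the ethanol vehicle, so any effect of that is shared. Most directly, both groups start at about 70 mmHg, leaving no baseline difference to explain a 70% reduction and ample room for pressure to rise.

The straightforward reading therefore holds. Under ganglionic blockade, about 70% of the integrated response to sarafotoxin 6c is prazosin-sensitive across these doses. Given that endothelin B is confined to nervous tissue, this fits the agonist acting beyond the ganglionic synapse to release catecholamines, probably from sympathetic neurons, which then constrict vessels through α1 receptors. I can report the response as largely α1-dependent, leaving the mechanism of the remaining 30% unassigned.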